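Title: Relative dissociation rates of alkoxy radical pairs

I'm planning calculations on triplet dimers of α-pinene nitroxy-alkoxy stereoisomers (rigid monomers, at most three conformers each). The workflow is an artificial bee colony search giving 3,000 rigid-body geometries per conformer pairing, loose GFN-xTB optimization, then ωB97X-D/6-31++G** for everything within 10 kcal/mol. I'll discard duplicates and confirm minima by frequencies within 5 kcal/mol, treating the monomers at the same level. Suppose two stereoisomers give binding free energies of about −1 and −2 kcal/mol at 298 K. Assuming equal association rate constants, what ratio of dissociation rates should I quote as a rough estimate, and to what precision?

By detailed balance, the dissociation rate constant equals the association rate constant divided by the binding equilibrium constant. With equal association constants, the ratio is exp(ΔΔG/RT), and the standard state cancels. At 298 K, RT is 0.593 kcal/mol, so a 1 kcal/mol difference gives 5.4.

The search could conceivably find a favourable contact for one stereoisomer and miss it for the other. To erase the difference, it would have to miss a structure about 1 kcal/mol better than any it found. With rigid monomers, at most three conformers each, 3,000 geometries per pairing and a generous 10 kcal/mol window, that is unlikely.

The free energies themselves limit precision more. Functional and basis errors largely cancel between stereoisomers, but the entropies of soft intermolecular vibrations cancel less well. A rough residual uncertainty of 0.5 to 1 kcal/mol corresponds to a factor of about two to five in the ratio.

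The ratio to quote is about 5, with the −1 kcal/mol dimer dissociating faster. One significant figure is appropriate, with a rough range of 1 to 30, so the result indicates a modest difference and does not firmly establish the ordering.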